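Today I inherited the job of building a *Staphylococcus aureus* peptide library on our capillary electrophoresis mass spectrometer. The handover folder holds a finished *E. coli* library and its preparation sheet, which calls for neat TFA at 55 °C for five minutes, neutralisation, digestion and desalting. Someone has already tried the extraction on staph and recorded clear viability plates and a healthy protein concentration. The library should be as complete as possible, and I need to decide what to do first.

Neither recorded check tells me how many peptides I will identify. In this species, brief TFA can sacrifice something like two-thirds of them, and a different separation will not repair the extract. I will therefore start from bead-beating.

That estimate has little backing across strains, so I need my own numbers. I will divide one culture, bead-beat three portions and acid-treat three, then inject equal amounts of desalted peptides under identical conditions. With match-between-runs off, I will count fully cleaved peptides. The inherited recipe stays only if its depth holds up.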